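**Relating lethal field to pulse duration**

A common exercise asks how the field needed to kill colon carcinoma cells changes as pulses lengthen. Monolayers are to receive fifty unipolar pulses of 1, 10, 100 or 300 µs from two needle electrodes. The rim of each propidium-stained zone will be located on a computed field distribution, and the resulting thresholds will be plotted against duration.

Using two thin needles throughout seems consistent, but it treats the ends of the curve unequally. From 100 µs upward, lethal trains produce intense bubbling at a thin cathode. The computation omits this gas, which probably alters the field, although that remains unconfirmed. Overnight incubation adds another difficulty: stained zones peak at 2–4 hours and afterward persist or diminish, so late readings can give higher thresholds.

For the longer pulses, mount a 1.2-mm cathode and a 0.5-mm anode, both hollow stainless steel, at a center spacing of 2.2 mm. Compute each geometry at 1 V. One serviceable scheme uses two voltages, in separate wells, that leave the rim 0.3–1 mm from the anode. Stain with 75 µM propidium, locate the rim perpendicular to the electrode axis from the anode center, and multiply the computed field there by the voltage.

This advice rests on one mouse line, and laboratories report mixed results. Check for gas at the highest charge and compare early wells with 24-hour replicates. Unless lesions keep growing, construct the whole curve from staining at 2–4 hours.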